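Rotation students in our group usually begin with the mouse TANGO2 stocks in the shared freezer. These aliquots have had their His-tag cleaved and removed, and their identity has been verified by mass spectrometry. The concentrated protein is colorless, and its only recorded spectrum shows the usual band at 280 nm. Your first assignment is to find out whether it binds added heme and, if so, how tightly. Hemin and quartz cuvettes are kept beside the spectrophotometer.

Book the instrument for a whole day. Mixing and scanning within the hour can make a binder look inactive, because ferric hemin sometimes needs longer than four hours to yield a Soret band with this family. Including dithiothreitol (DTT) can shorten the wait and increase the band's height. Steps 2 and 4 therefore matter most.

1. Thaw the cleaved stock, which avoids heme coordination by the tag, and adjust it to 10 µM in 150 mM NaCl and 50 mM Tris-HCl at pH 7.9.
2. Assemble parallel reactions containing either no DTT or 5 mM fresh DTT, since a cytoplasmic protein may favor reducing conditions. Start each with 10 µM hemin newly dissolved in DMSO.
3. Alongside each reaction, age protein alone and hemin alone in the same medium. Otherwise, DTT's own effects on heme could be mistaken for binding.
4. Store all tubes under foil at 20 °C. Collect 300–600 nm spectra on mixing, after 30 minutes, and at hours one through six, so that a late band is caught.
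5. Remove the buffer baseline, then deduct both control spectra. Plot the remaining signal near 412 nm against time, because its plateau tells you how long to incubate.
6. Apply that incubation and the more effective condition to a 0–30 µM hemin series. Use one tube per concentration to keep exposure equal. A break near 10 µM is consistent with a 1:1 complex.
7. Calculate an apparent Kd using ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), since binding depletes free heme. Here S = P + H + Kd, with P and H representing total protein and heme. Expect a roughly micromolar value.
8. Repeat with a known nonbinder, and measure tryptophan quenching with correction for heme absorbance, because one spectral change is insufficient proof.
9. Switch to sodium dithionite under anaerobic conditions if DTT is ineffective or you need a defined oxidation state. DTT could be acting on cysteines or ligating iron.

Little is known about timing beyond one bacterial homolog, so let your plot guide you. Whether the protein carries heme in mouse cells requires separate experiments.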